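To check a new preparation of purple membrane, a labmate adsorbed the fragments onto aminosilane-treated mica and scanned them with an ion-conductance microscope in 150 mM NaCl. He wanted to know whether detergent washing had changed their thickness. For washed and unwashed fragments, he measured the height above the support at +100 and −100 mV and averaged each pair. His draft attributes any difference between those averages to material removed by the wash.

That interpretation is not yet safe. Washing can remove charged lipids, and a change in charge alters apparent height even at constant thickness. The gap under the pipette is largest over a nearly neutral surface and shrinks with either positive or negative charge. Swapping polarity approximately mirrors this response, so a strongly charged surface still looks too low after averaging.

He should measure both preparations by atomic force microscopy at about 100 pN and compare those heights. Steps between stacked fragments would also serve, but only if both levels expose the same face, since the two faces of this membrane differ in charge.

His existing scans answer another useful question. After levelling and alignment, he can calculate Δh = h(−100) − h(+100). At a 99% setpoint in this salt, with an inner pipette radius of 10–50 nm, 5.8 times Δh in nm estimates the fragment's charge density minus the support's in mC/m². That relation rests on a few lipids on mica, so it is provisional for protein-rich membranes. He should report both raw heights and drop the average.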